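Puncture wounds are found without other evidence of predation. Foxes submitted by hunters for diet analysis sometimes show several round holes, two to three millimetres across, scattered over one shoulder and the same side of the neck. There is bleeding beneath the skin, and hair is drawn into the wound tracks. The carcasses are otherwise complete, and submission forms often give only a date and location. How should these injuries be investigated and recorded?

These are almost certainly shotgun pellet wounds from when the fox was killed. Small round holes scattered over one side fit a shot pattern, pellets drag hair into their tracks, and the bleeding shows that the animal was alive when hit.

To confirm this, I would do the following:

- Photograph the wounds with a scale, then radiograph the carcass in two views if you can. Lead pellets appear as very dense spots, often deformed or fragmented, while steel usually stays round.
- Skin the neck and chest and count the holes from the flesh side, where they are much easier to see.
- Follow a few tracks and recover a pellet with plastic forceps. Without radiography, feel under the skin on the opposite side, where pellets often lodge. A magnet distinguishes steel from lead.
- Ask the hunter about the weapon, shot size and any use of dogs.

If you find no pellets, look for exit holes before considering other causes. Dog or fox bites usually leave paired punctures, opposing marks from the other jaw, and crushing beneath the skin. Talons leave a few deep, widely spaced punctures. Send any case that remains unexplained, or appears unlawful, to a veterinary pathologist.

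Record the number, diameter, position and direction of the wounds on a body outline, along with bleeding, fractures, organ damage and pellets recovered. Enter "shotgun trauma, confirmed" when you have pellets in fresh tracks or a matching hunter's report, and "probable" when you have only the pattern. List pellets enclosed in scar tissue separately, because they come from an earlier shooting. Once you have confirmed a few, a brief check will do for routine cases, and adding a method of kill box to the form will settle most in advance.

The carcasses remain suitable for diet analysis. Note any stomach perforation, since pellets and fox hair carried inside can be mistaken for swallowed material, and take samples for lead analysis well away from the tracks.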